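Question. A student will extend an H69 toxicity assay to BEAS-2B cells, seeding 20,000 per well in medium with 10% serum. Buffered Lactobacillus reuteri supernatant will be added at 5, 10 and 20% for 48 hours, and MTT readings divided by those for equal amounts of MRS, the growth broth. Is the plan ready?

Model answer. The cells have changed while the doses have not. Exposure beyond a recipient's limits produces damage that is easily read as a specific action. In flies, a protein used to silence neurons also harms their axons, particularly in young adults, confusing injury with silencing.

BEAS-2B is the vulnerable recipient here. Broth would dominate all three doses, so raw readings would overstate bacterial toxicity, and the ratios would rest on small, unreliable denominators.

The plan is therefore not ready. MRS can halve this line's signal at about 3% in one day and under 2% in two, whereas H69 needs at least tenfold more. The student should titrate pH-matched broth twofold from 4% to 0.0625% for the full 48 hours, then test supernatant only where broth leaves about 90% viability.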